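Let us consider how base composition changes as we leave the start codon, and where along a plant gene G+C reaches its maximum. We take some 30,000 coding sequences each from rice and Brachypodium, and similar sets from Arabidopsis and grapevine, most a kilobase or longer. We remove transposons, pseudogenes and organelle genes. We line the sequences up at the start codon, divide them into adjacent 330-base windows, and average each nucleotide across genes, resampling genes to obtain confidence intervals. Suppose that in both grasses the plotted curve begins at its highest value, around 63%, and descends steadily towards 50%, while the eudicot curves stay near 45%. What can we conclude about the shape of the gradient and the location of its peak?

I first want to compare the size of the window with the size of the feature being located. The first point averages 330 bases, or 110 codons. The influences peculiar to a gene's beginning, including the ATG, selection for weak RNA structure near initiation, and N-terminal targeting peptides, act over a few bases to roughly 200. All of them fit inside that one point, and a kilobase gene supplies only three points altogether.

Could a substantial rise be hidden there? As an illustration, if the first 30 bases averaged 56%, the next 150 averaged 67% and the last 150 averaged 60%, the window would read about 63%. A steady fall from 66% to 60% would give the same value. The two shapes have different peaks but produce identical plots. Since initiation tends to favour less structured RNA, an early rise is quite plausible. With 30,000 genes, my confidence intervals might be only a few tenths of a percentage point wide, but that precision cannot recover positions I have averaged together.

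I also run out of genes as I move downstream. Short grass genes tend to be GC-rich, so their departure can steepen the apparent decline. With most sequences at least a kilobase long, I doubt this creates the early fall, although it could affect the tail.

I can conclude that, at 330-base resolution, both grasses have a strong decline in G+C from 5′ to 3′ that the eudicots lack, with the highest average in the first window. I cannot conclude that G+C peaks at the start codon or falls monotonically from it. More likely it rises briefly and peaks some tens to a couple of hundred bases in. To locate that peak, I would replot the first 600 bases codon by codon, omitting the fixed ATG and using a fixed set of sufficiently long genes. That still gives an error of only roughly 0.2 percentage points per codon.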